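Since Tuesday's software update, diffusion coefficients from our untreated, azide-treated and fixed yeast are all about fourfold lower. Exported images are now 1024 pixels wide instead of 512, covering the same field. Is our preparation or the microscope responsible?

Almost certainly neither is at fault, and the likeliest culprit is the calibration in your analysis. The same factor in all three conditions, including fixed cells, points to a scaling error. Diffusion coefficients scale with distance squared, so a twofold error in length gives a fourfold change.

The direction matters, though. Twice as many pixels across the same field means the true pixel size has halved. Simply keeping the old value would make your coefficients fourfold higher. Fourfold lower suggests that the correction is being applied twice, for example by a script that halves an already updated pixel size, or that images are being reduced to 512 pixels and then analysed with the new value. The other possibility is a frame interval read as four times too long, so check that against the timestamps.

To find out, open one old and one new movie and compare pixel size and frame interval, both in Fiji under Image > Properties and in the tracker itself. Width in pixels multiplied by pixel size should give the same field width for both. Then measure a cell using the tracker's output coordinates. If a 5 µm cell comes out at 2.5 µm, you have your answer. A stage micrometer will give you the true scale. If everything looks right, rerun an old raw movie through the current export and analysis, since a changed result places the fault there.

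Check also whether the update switched the camera from 2×2 binning to none, or is merely upsampling on export. I would restore the original setting, because binning affects localisation noise, which largely determines the apparent diffusion of your fixed cells.

Your data since Tuesday should be recoverable. Reanalyse the raw files with the correct calibration instead of multiplying the results by four, and double any spot diameter or linking distance specified in pixels for the 1024 pixel images.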